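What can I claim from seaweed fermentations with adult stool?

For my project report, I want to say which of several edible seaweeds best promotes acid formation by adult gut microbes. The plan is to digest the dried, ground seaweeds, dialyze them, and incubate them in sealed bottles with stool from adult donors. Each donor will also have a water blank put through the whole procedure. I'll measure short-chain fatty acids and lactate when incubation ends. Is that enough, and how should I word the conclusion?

You need a starting sample as well. In infant stool cultures, concentrated food powder digests often show different acid levels from the outset, despite extensive dialysis. Treat that as something to expect and check with seaweed and adult donors. A final excess over the blank contains any excess that was there at the start.

1. Draw 1 mL from each bottle, blanks included, the moment it is inoculated. Centrifuge immediately at 13,000 × g for 5 minutes at 4 °C, and keep the supernatant at −80 °C. Repeat at the end.

2. Subtract initial from final concentration for each acid in each bottle. Keep any decreases, since microbes consume acids too.

3. Subtract the change in the same donor's blank from the change with each seaweed. This is the correction to begin with, and it gives the net change above the blank.

4. For a few seaweeds and the blank, run triplicates of uninoculated digest in medium, and of cultures sampled immediately, at 30 minutes and at the end. Acid in the uninoculated mixture cannot be the work of the stool microbes. A climb by 30 minutes tells you that baseline sampling cannot wait.

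If the starting levels do differ, you can safely write, "Cultures differed in acids at the first sample, most plausibly owing to acids carried in with the digests." Very rapid microbial activity is the weaker explanation, but writing "The acids came from the seaweed and survived dialysis" would go too far on those readings alone. Even acid found before inoculation could come from the digestion step. Also avoid calling your corrected values "total production."

Should you end up without baselines, report final concentrations and make no production ranking. With them, rank the seaweeds by net change above the blank, and show the starting values in the same table.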